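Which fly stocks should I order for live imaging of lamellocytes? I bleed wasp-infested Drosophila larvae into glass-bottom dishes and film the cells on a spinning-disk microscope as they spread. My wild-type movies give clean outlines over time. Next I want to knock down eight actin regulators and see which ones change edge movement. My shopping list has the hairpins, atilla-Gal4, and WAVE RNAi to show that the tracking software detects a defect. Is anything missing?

Best answer: Make two swaps. First, drive the hairpins with Tep4-Gal4 (Bloomington 76750). Despite its reputation as a progenitor driver, it is active in lamellocytes, and more strongly than atilla-Gal4, which starts only during differentiation and could leave protein behind. Stain a parallel dish for your target. Signal should largely vanish from lamellocytes while neighboring plasmatocytes keep theirs.

Second, test your tracking with frl, Rac2 or Cdc42 RNAi, which turns lamellocytes stellate. They look normal after WAVE or Arp2/3 knockdown, so your planned control would make a working experiment seem broken.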